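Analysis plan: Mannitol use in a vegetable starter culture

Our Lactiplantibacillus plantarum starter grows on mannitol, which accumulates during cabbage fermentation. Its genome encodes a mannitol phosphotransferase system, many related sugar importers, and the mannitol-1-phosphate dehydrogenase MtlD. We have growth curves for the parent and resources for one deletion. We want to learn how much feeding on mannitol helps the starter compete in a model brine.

We will target the enzyme, deleting mtlD in frame once a genome search shows no likely substitute. A transporter deletion might let related importers supply the pathway and hide its value. This reasoning comes from limited evidence on sorbose in E. coli, so we will verify the phenotype here.

Washed cells will be followed for about 72 hours in defined medium with mannitol as the only fermentable substrate, beside parent and mannitol-free controls. We will also require normal glucose growth and rescue by complementation.

Because trapped mannitol phosphate could inhibit the mutant, sensitivity will be a separate outcome. For each strain, R will equal broth growth curve area with mannitol divided by area without. Relative to replicate variation, mutant values above one will suggest residual use. Values below one will trigger titration toward a harmless concentration that still benefits the parent.

Competitions will use glucose-containing brine with and without mannitol. We will divide final by initial mutant-to-parent ratios, expecting about one without mannitol. If inhibition persists, we will attribute the deficit jointly to nutrition and sensitivity.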